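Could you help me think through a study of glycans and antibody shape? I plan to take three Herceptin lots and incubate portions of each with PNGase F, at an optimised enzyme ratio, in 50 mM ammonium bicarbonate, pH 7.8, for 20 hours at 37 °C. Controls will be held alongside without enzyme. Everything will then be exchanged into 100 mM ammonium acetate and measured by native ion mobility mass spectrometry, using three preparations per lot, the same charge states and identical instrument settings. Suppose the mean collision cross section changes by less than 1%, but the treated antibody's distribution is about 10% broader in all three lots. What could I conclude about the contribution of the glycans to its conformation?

Let's start with what differs between our two tubes. Twenty hours in warm bicarbonate will cause some deamidation, and trastuzumab has susceptible sites, but the controls get the same exposure. They also share the buffer exchange and electrospray conditions. Any leftover PNGase F is much smaller than the antibody and appears elsewhere in the spectrum, so it shouldn't broaden our selected peaks.

Could we have a mixture of fully and partly digested antibody? We would need a substantial undigested fraction with a different shape to gain 10% in width. That is unlikely after an optimised overnight digestion, because these Fc glycans are removable from the folded protein. Better still, each retained glycan adds about 1.45 kDa, so we can see those species in the same spectra and extract mobility data for the fully deglycosylated mass alone.

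Next, we should remember that the enzyme converts each Asn297 to aspartate as it removes the sugar. Could those two new acidic groups cause the broadening? They may have a local effect, but we are comparing equal charge states of a roughly 148 kDa protein. Losing two bulky glycans that pack against the CH2 domains is the much larger structural change and the likelier cause. An N297Q antibody would separate the two effects if we needed that distinction.

So, with digestion confirmed by mass and the broadening exceeding preparation scatter, we can reasonably conclude that the glycans restrict the antibody's range of conformations while barely affecting its average size. Removing them gives a more heterogeneous ensemble, consistent with looser CH2 domains. We should describe this as a gas-phase result, since antibodies compact on desolvation. It supports greater flexibility without locating the motion or meaning that the protein is 10% more flexible in solution.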